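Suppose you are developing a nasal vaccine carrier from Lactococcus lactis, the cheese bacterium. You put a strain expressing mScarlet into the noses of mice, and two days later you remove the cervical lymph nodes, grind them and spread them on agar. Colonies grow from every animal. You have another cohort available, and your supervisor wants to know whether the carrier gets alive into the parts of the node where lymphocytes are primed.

Above all, count the bacteria by compartment across whole stained sections, edges included. What you ground up contained the capsule and stumps of lymphatic vessels, where draining bacteria get caught. Those alone can put hundreds of colonies on your plates, even a thousand, and you are unlikely to trim or rinse them all away. That figure comes from thin evidence, so your own sections must tell you how Lactococcus behaves.

Split your next cohort between plating and imaging, because one node cannot serve both. Leave the neighboring tissue on the imaging nodes. Give them 24 hours in 4% paraformaldehyde and 24 hours in 30% sucrose, both at 4°C. Freeze them in embedding medium and cut 10 µm sections lengthwise at several depths.

How many sections? If your plates suggest N bacteria and you image a fraction f of the tissue, expect N × f sightings. With random scattering, you will see nothing with probability exp(−N × f), and clumping makes that worse. When bacteria are scarce, be ready to cut the entire node.

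Stain B220 for B cells, CD3 for T cells and nuclei with DAPI, keeping clear of the mScarlet channel. Tile at about 40×. Put every intact bacterium into one of four bins: surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. For each mouse, report the bins and the share in the two lymphocyte zones.

For controls, image nodes from mice given unlabeled Lactococcus, and confirm that colonies grown without selection still glow. An antibacterial antibody helps with identity, though it also lights up debris.

If the plates grow and the bacteria are all peripheral, you have shown only drainage. If the plates grow and intact bacteria lie in the lymphocyte zones, you have support for live delivery, although glowing does not prove any one cell alive. Association with CD11c staining would suggest, without proving, carriage by dendritic cells. And your answer holds for day two only.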